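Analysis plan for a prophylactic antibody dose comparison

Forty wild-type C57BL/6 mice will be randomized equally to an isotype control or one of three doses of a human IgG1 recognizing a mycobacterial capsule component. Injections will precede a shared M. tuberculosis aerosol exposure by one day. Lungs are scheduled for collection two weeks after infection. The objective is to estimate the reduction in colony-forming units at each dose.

The two-week collection will stand as the primary endpoint. A later harvest with repeat dosing is advisable in FcγR-humanized mice, whose untreated lung burdens can be low enough at two weeks to obscure protection. All animals here are wild type, so that concern does not apply. We will analyze log10 lung counts by one-way analysis of variance and compare each dose with the control using Dunnett's procedure. Reductions will be reported with simultaneous 95% confidence intervals, alongside the control mean and the assay's detection limit.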